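**For more exact insertions, add a homology arm**

When a nuclease prime editor (PEn) makes a short insertion with a springRNA, a guide with no homology arm, many products carry extra bases copied from the guide scaffold. The obvious remedy is an abasic spacer between template and scaffold to stop the copying. In injected zebrafish embryos, the spacer reduces scaffold insertions but gives no detectable rise in exact ones. A pegRNA with a short homology arm gives several times more exact insertions than a springRNA. Choosing the spacer over the arm forfeits that gain.

Be alert whenever you see scaffold-containing reads and start counting them as exact edits waiting to be rescued. Leave them out of your forecast.

The spacer can still look like a success, because precision can double while yield stays flat. Precision is exact reads divided by edited reads, so losing faulty edits raises it without adding any exact ones. Yield is exact reads divided by all reads.

Why the spacer fails to raise yield is unknown. Scaffold copying may be independent of exact editing, or spacer guides may be less active overall, masking a benefit. The arm probably helps by annealing to the target and setting the second junction, which a springRNA leaves to less accurate end joining.

Use a pegRNA and keep its extension short. An arm of 13–14 nt with a primer-binding site of 10–13 nt works, though it is not known to be optimal. Extending the arm to about 35 nt while slightly lengthening the site can lower yield. For a 3-bp insert, deliver PEn as mRNA, which gives a similar yield to ribonucleoprotein with fewer indels. Yield can fall sharply between 3 and 12 bp even with an arm, and for the longer inserts ribonucleoprotein is the first thing to try.

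The arm's advantage holds for 3-bp and 12-bp inserts, with either form of delivery. Both that advantage and the spacer's lack of a detectable gain recur at more than one locus. For longer inserts, other species or cultured cells, compare the guides before assuming either outcome. The ranking concerns editing in the injected embryo, so measure germline transmission separately. SpringRNAs can produce founders despite their low yield.

To check your target, inject a short-arm pegRNA and a matched springRNA, adding a spacer version if you are considering one. Sequence amplicons from about ten individual embryos per group.

If you need more exact short insertions, order the short-arm pegRNA, and make your final choice by exact reads out of all reads.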